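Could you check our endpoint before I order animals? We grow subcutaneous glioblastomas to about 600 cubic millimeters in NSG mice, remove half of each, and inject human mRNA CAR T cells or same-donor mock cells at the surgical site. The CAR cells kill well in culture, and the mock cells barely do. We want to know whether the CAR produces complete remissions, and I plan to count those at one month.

Keep your endpoint. Mock cells can cure most mice and obscure CAR benefit when injected onto the tiny remnant left by near-total resection. You are leaving half of a large tumor, so expect controls to progress. Randomize after surgery, score remission blind, and compare arms with Fisher's exact test. For 80% power at two-sided 5% significance, start from 7.85 × [p₁(1−p₁) + p₂(1−p₂)]/(p₁−p₂)² mice per arm, using a low control rate for p₂ and the smallest worthwhile CAR remission rate for p₁.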